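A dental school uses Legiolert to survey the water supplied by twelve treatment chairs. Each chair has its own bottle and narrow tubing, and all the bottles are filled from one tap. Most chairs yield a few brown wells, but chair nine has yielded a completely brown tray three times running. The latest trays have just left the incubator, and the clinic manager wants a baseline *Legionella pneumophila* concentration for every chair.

Each chair's tubing grows its own biofilm, which sheds cells into every sample. Some of those cells may brown the medium without being *L. pneumophila*. One chair can therefore give false positives at every visit while its neighbor gives true ones, and kit controls will look normal throughout.

Consider N equal wells of volume v. With k positives, the estimated concentration is −ln(1 − k/N)/v. Interfering growth raises k, and as k approaches N the estimate rises without limit. Multiplying by a correction fraction cannot undo that. The count itself must be repaired.

It follows that every tray must be kept until randomly selected positives, large and small, have been tested by species-specific PCR under BSL-2 containment. Ten confirmations out of ten put the true fraction above 0.05^(1/10), or 74%, with 95% confidence. Report such a tray's value with the number tested. After any failure, test all its positives and enter only confirmed counts in the manufacturer's table, or call it unquantifiable.

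Readings from discarded trays remain presumptive, and false wells alone would not clear chair nine.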